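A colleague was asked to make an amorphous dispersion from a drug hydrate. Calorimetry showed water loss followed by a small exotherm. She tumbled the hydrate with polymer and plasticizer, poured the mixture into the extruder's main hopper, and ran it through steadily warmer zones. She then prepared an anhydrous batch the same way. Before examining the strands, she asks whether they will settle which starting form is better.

Blending everything and heating gradually is standard practice, but it can erase the difference she wants to measure. Her exotherm suggests that the hydrate becomes briefly disordered as it dries. If the polymer is still stiff at that point, the drug recrystallizes, and both batches end up presenting anhydrous crystals to the melt. Similar strands would therefore settle little.

She should repeat the work with a different order of addition. Only polymer and plasticizer belong in the hopper. Once two kneading blocks have melted them, the barrel should cool the melt to a measured temperature within the dehydration range and short of recrystallization. Plasticizer should keep it near 1,000–10,000 Pa·s. A second feeder should then deliver fully hydrated drug just ahead of a 90° kneading block, since conveying alone leaves it free to recrystallize.

She should begin at 10% loading or less, treat the anhydrous form identically, and inspect both between crossed polarizers. That control matters because the benefit is established for just one formulation.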